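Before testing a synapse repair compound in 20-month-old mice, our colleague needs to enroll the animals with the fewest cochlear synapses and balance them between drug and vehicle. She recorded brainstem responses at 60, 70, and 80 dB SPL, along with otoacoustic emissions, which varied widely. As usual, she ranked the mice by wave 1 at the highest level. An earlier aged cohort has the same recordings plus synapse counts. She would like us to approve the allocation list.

The allocation depends on the baseline estimates, and she can probably improve those by using wave 1 at 60 dB SPL. Choosing 80 dB to sidestep outer hair cell differences costs accuracy in aged mice, so more animals may land on the wrong side of her cutoff. Growth slopes will not fix this, and an extra envelope following session would offer little over the 60 dB data.

After verifying that those peaks are measurable in the weakest ears, she should fit synapses = b0 + b1 × amplitude to the earlier cohort, frequency matched and one level at a time. Because the best level may differ between strains, she should confirm it through repeated ten-fold cross-validation by mouse, with selection confined to training folds. Its root-mean-square error should be below that of mean-only and emissions-only predictions.

She can then rerank the candidates, pair neighbors, and randomize within pairs. Estimates will still miss by around two synapses per inner hair cell, so close ranks are effectively ties, and any repair needs histological confirmation.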